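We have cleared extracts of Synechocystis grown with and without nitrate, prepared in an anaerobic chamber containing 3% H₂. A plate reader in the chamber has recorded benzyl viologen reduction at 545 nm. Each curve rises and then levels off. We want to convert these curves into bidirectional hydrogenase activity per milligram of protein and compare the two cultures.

Each H₂ supplies two electrons and reduces two viologen molecules. If reduced dye gives absorbance k per mM, a blank-corrected slope s per minute in V mL containing m mg protein gives

activity = sV/(2km), in µmol H₂/min/mg.

However, s reflects reduction by currently active enzyme, minus dye reoxidation. Cleared extract can lose activity even under anoxia, so these slopes may be about twofold low. Arithmetic cannot recover the unknown active fraction, so the main correction belongs in the preparation. Work anoxically throughout.

1. Desalt, which probably removes small inhibitors or leftover oxygen. Equilibrate a 5 mL column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL of supernatant and elute in about 2.5 mL.
2. Measure protein and dilute to 0.5 mg/mL, adding fresh reduced glutathione to 2.5 mM. Desalted extract still fades, and the thiol prolongs activity, probably through reductive reactivation. Oxidized stocks lower rates.
3. Mix one volume with ten of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. Because this dilutes the thiol, test 2.5 mM glutathione in the mix too.
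4. Read at 545 nm for about 200 minutes, staying within the linear range. Obtain k from dye reduced with titanium(III) citrate in the same vessel.
5. Because lags distort early slopes, calculate activity for 0–30 minutes, the steepest 30 minutes, and 120–150 minutes.

Attributing s to hydrogenase requires that neither thiol alone nor hydrogenase-free extract reduces the dye. Assess reoxidation by adding hydrogenase-free extract to prereduced viologen, since a plateau can represent balanced reactions.

The result is a net rate, not necessarily at H₂ saturation. Support for the treatment is narrow and preparations vary, so split one extract and assay it untreated, desalted, and desalted with glutathione.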